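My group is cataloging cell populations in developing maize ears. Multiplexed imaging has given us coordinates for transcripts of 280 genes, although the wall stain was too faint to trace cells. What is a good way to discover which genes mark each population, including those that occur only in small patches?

These data arise by detecting some molecules from selected genes, so a cell-sized square captures only a thin sample. Independent component analysis of such squares can return individual genes, while wider squares let it unmix multigene signatures.

Bin at several widths from 10 to 90 µm, normalize, and fit about 100 components each time. Standardize each component's loadings and count genes with |z| ≥ 3. Work comfortably above the width where single-gene components become common, while keeping your patches visible. Treat 40 µm as a guess for maize until this check supports it.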